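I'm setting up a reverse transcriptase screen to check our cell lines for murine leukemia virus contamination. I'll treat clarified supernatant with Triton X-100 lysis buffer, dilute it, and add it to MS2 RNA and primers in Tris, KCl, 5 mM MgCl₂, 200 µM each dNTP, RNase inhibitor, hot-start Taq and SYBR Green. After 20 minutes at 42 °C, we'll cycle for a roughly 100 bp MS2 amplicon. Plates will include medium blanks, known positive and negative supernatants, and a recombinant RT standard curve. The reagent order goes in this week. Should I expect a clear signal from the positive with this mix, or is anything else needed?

The reverse transcriptase starts inside virions, which stay in the supernatant during ordinary clarification. Triton X-100 dissolves their envelopes and releases the enzyme without denaturing it. Dilution then lowers the concentrations of detergent and inhibitory medium components. It lowers the enzyme concentration too, but a productively infected culture normally supplies far more than a PCR-based readout needs.

The released enzyme must next find intact, primed RNA. Serum and cellular nucleases could destroy the MS2 template, but the sample is diluted and RNase inhibitor is present. The reverse PCR primer also primes cDNA synthesis, so no further oligonucleotide is required.

Copying requires a divalent metal, and here the enzyme's familiar preference for manganese might suggest an omission. That preference, however, applies chiefly to assays on synthetic homopolymer templates. On natural RNA, murine leukemia virus RT works well with magnesium, which is why ordinary M-MLV cDNA buffers contain Tris, KCl and MgCl₂. The four dNTPs total 0.8 mM and bind roughly that much metal, leaving about 4 mM free. Manganese would thus solve no problem and could impair the subsequent PCR. Twenty minutes at 42 °C is ample for copying 100 bases.

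The cDNA then passes to Taq. The hot start keeps Taq largely inactive during reverse transcription, limiting primer artifacts, and the initial heating both inactivates the RT and frees the cDNA from its template. A short amplicon should then accumulate efficiently and bind SYBR Green. Fluorescence could also come from primer dimers or from cellular polymerase activity in the medium, but the blanks and negative supernatants establish that background. The recombinant standards distinguish a failed reaction mix from a weak sample.

No step is likely to lose enough enzyme, template or product to hide the known positive, which should cross threshold well ahead of the negatives. The order can go in this week with the mix as written.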